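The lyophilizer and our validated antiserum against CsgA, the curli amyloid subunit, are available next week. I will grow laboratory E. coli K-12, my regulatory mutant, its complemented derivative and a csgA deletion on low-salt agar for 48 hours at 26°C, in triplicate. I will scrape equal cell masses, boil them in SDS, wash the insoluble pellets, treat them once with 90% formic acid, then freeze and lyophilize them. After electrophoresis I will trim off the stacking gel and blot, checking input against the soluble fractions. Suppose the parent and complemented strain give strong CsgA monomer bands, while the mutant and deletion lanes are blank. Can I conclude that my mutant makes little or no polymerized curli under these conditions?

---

A blank lane is informative only if polymerized CsgA from that strain would have reached the membrane. Boiling in SDS removes unpolymerized subunits along with most other proteins, while curli survive in the pellet. Scraping may also leave behind subunits that have diffused into the agar. Both losses would matter for a claim about CsgA expression, but this claim concerns polymer, which is collected with the cells and their matrix.

Trimming the stacking gel gives me more pause, because it discards anything stuck in the wells. Could the mutant make fibers that survive one formic acid treatment? Its mutation is regulatory, so the subunit is unchanged, and the strong parental and complemented bands show that the treatment releases that subunit from fibers. The mutant would need some new protection so complete that virtually no monomer escaped. Extra cellulose is the obvious candidate, but ordinary laboratory K-12 makes little or none, and I see no reason to expect a porous matrix to exclude concentrated formic acid.

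The acid can also formylate proteins or cleave susceptible bonds, potentially weakening antibody recognition. However, the same protein receives the same exposure in every sample, and freezing and lyophilizing limit that exposure. Damage sufficient to erase the mutant signal should erase the positive bands too. The blank deletion lane, meanwhile, confirms that those bands are CsgA.

Finally, the soluble fractions verify cell input without measuring pellet recovery, so a pellet lost during washing could go unnoticed. Yet accidental loss would have to strike all three mutant samples while sparing the parent and complemented strain, which is very unlikely. Restoration by complementation also ties the defect to the intended gene.

Yes, I would be confident in concluding from that result that the mutant makes little or no polymerized curli after 48 hours on low-salt agar at 26°C. Go ahead next week as planned.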